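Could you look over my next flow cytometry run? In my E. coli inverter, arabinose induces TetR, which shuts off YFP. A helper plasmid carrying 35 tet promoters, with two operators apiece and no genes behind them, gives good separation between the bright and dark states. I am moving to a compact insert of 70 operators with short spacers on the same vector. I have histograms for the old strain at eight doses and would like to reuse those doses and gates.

Each cell's fluorescence reflects how much TetR remains free after the helper plasmid takes its share. That share should grow with your new insert, because bare operators sequester TetR better than the same number within promoters. Initiation at geneless promoters may hinder binding, although this is unproven and spacing could contribute.

In a simple TetR sensor, the swap means more leak, lower fold induction and a response to less inducer. Your inducer supplies TetR, so expect to need more of it for shutoff. The dark state may brighten, and excessive sequestration can flatten the response.

Build arrays of 10, 20, 40 and 70 operators. Run them beside the old plasmid and empty vector, from zero to saturating arabinose. Fit median fluorescence to f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), where I is dose, αk is the floor, k is amplitude, K is the midpoint and n is steepness. Omit K for nearly flat curves. Keep the shortest array giving your previous separation, then redraw the gates, since the histograms may also broaden.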